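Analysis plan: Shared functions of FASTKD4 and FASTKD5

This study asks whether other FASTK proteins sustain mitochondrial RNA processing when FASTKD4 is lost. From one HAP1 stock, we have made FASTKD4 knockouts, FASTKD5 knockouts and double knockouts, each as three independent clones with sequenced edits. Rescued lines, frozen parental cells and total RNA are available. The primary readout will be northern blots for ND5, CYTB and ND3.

Step 1. We will establish what the parent expresses before interpreting any clone. Wild-type HAP1 can have no detectable FASTKD2, although laboratories disagree and the frequency is unknown. Our replicate clones and rescues share one background and cannot reveal such a gap. We will therefore test FASTK and FASTKD1 through FASTKD5 by RT-PCR and immunoblot, blotting both whole-cell lysate and enriched mitochondria with a mitochondrial loading control. Expressing lines, including 143B for FASTKD2, will run alongside. A member will be scored as undetectable only if its positive control works.

Step 2. If a target is undetectable, its deletion will be treated as uninformative. We will study that gene in an expressing line, or introduce it and compare with empty vector.

Step 3. If a paralog such as FASTKD2 is undetectable, our single knockouts lack two members and our doubles lack three. We will report this and confine compensation claims to expressed members. Because the size of any bias is unknown, we will restore the paralog in both parent and knockouts. A smaller knockout effect after restoration will count as support for compensation.

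Step 4. We will blot the family, MRPP1 and ELAC2 in every clone, looking for increases and decreases. FASTKD5 loss can lower FASTKD3 and both processing factors, so some defects may be indirect. We will check that rescue returns altered proteins to parental levels.

Step 5. We will compare single and double knockouts for each transcript separately, quantifying precursor and mature forms, because relatives may cooperate on one RNA and oppose each other on another.

Step 6. We will measure mitochondrial translation by metabolic labeling before claiming functional loss, since even a severely depleted mRNA can support normal synthesis.

If all six members are expressed and the untargeted ones are unchanged after editing, each single knockout will receive the standard interpretation.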